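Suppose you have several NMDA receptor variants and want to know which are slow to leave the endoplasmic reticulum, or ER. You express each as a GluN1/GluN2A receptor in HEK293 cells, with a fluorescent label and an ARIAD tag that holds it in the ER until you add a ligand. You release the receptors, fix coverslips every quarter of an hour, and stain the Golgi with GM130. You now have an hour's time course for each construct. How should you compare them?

Most of you would measure overlap with the Golgi. But that reports export only if cargo builds up there, and you should expect even wild-type GluN1/GluN2A to give a flat curve while reaching the surface within the hour. Healthy and retained receptors can therefore look identical. Golgi bypass is one unproven explanation, alongside fast transit or a small exported fraction.

So compare surface staining at 60 minutes.

First, put ARIAD and extracellular mNeonGreen on GluN1-1a, since tagged GluN2A can leak out without ligand. Cotransfect it with untagged GluN2A at 1:2.

Second, wait about 24 hours and add 1 µM release ligand for 60 minutes, keeping untreated cells for each variant.

Third, fix in 4% paraformaldehyde for seven minutes. Do not permeabilize. Apply anti-mNeonGreen and a secondary antibody in another color, then fix again.

Fourth, divide each whole cell's background-subtracted surface stain by its native mNeonGreen fluorescence, and normalize to released wild type. Aim for at least 50 cells per condition across independent transfections.

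Fifth, analyze the logarithms with variant and ligand as factors. A moderate defect costs about a third of the signal, and a severe one leaves around a tenth or less.

Now for the controls. Untreated cells should be essentially blank at the surface, as should released cells given GluN1-1a alone. A similar deficit at steady state supports an early defect, and antibody uptake tests whether internalization explains it.

The evidence for the flat curve is narrow and laboratories disagree, so check it yourselves, especially in neurons or with other subunits. Stain wild-type surfaces at 0, 30, 60 and 120 minutes. Also divide mean receptor intensity inside the GM130 mask by that outside, including GluN1/GluN3A, which does accumulate, at 0 and 30 minutes. If that control rises while your receptor stays flat yet reaches the surface, use surface delivery.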